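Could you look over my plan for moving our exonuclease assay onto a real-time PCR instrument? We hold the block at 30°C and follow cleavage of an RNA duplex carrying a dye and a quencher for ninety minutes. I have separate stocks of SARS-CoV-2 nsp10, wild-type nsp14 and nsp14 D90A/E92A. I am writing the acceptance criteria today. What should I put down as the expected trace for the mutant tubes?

Leave that criterion open until you have run a pilot, because labs disagree, for unknown reasons, about whether this mutant is dead. It can read flat by FRET or gel even with ample enzyme, yet nsp10-dependent activity has been reported with 2-aminopurine.

Run RNA without enzyme as zero, each separately purified protein alone, and each nsp14 with nsp10, all at matched concentrations. Read well past the wild-type plateau. A rise only on mixing supports intrinsic catalysis, though wild-type carryover remains possible. Comparable activity from one component suggests contamination. Record "detected" or "not detected" with your conditions and detection limit.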